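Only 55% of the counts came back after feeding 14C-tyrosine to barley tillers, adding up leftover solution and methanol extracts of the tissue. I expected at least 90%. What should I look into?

Look first in the pellet left after methanol extraction. Tyrosine goes into protein, and grasses also convert it directly to p-coumarate, which feeds lignin and wall-bound hydroxycinnamates. Methanol leaves all of these behind, so they could easily hold your missing 45%.

The best test is to combust a weighed portion of dried residue in a sample oxidizer and count the trapped carbon dioxide. Without an oxidizer, treat it sequentially with protease for protein and 2 M NaOH overnight at room temperature for wall esters, neutralizing before counting. Much of the lignin will remain, so count the final solids suspended in a gelling cocktail and treat that value as a minimum.

Next, check quenching, since chlorophyll can sharply reduce counting efficiency. This is quick enough to do today: add a known amount of carbon-14 standard to a vial you've already counted and see whether the increase is right. If it falls short, use smaller aliquots or a color quench curve, and do the whole balance in dpm.

If there is still a gap, look for material that was never counted, including trimmed bases, leaves, rinses and deposits in the feeding tube. Tyrosine dissolves poorly near neutral pH, so rinse the tube with 0.1 M HCl, especially if you added carrier. Your 100% figure should also come from a counted aliquot of the actual feed.

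Loss as carbon dioxide is the remaining candidate, and it moves up the list with long feeds or carboxyl-labeled tyrosine. Barley can decarboxylate tyrosine to tyramine, which releases that carbon. To measure it, enclose a tiller and draw the outgoing air through two traps of 1 M NaOH. Let alkaline samples sit in the dark overnight in a compatible cocktail so chemiluminescence fades.

In the next run, spike an unfed tiller just before extraction. Recovery above 90% there tells you the handling and counting are sound.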